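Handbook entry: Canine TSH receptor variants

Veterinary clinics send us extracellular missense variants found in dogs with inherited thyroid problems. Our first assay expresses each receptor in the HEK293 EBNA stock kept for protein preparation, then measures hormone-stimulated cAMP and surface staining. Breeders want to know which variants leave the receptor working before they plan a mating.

1. Treat wild-type-like results as provisional, because production cells can conceal faulty signalling and surface delivery, possibly through better folding.
2. Repeat both measurements in thyroid-derived cells and an unrelated non-production line, since the receptor must work beyond our stock cells.
3. Set cutoffs from benign and pathogenic controls in each host, because backgrounds differ.
4. Clear only variants that pass in both new hosts. Failure in both means damaging, and anything else remains unresolved.
5. Keep protocols matched and log disagreements, because this precaution rests on limited evidence from another receptor.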